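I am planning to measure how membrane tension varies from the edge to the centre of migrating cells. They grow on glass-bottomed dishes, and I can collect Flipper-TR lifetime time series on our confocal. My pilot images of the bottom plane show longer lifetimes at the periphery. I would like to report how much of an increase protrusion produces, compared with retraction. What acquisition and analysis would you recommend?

Build the experiment around an actin-arrested baseline. On glass, adhered membrane reads about 0.25 ns lower than free membrane. Because the bottom slice includes upward-curving free membrane at the outline, even inactive edges show a 1–2 µm rim of high lifetime. A simple edge-minus-centre value would exaggerate protrusive tension and make retractions look tense.

1. Record the bottom plane over time and a second plane about 3 µm higher. Segment the upper plasma membrane and measure your own top-bottom difference.
2. Label sectors as advancing above +0.2 µm/min, retracting below −0.2 µm/min and quiet in between.
3. Bin lifetime by distance from the outline, to 10 µm or more where the cell allows. A reference at 5 µm is still within the gradient.
4. Repeat after arresting actin with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The distance at which this profile flattens is your rim width.
5. Compute Δτ(d) = τ_untreated(d) − τ_arrested(d). Match shapes, ideally with micropatterns, since this subtraction is established only for patterned cells.
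6. Compare slopes and absolute lifetimes beyond the rim. If you lack matched controls, leave the outer 2 µm out of the fits.

Protrusions should show a long, roughly linear decline. Retractions should show a low plateau, averaging around 0.15–0.3 ns below protrusions. Quiet edges probably show little besides the rim, but that is an inference, so inspect yours and separate out any that ruffle, as these can sustain gradients.

Confirm that arrest removes the long slope while sparing the rim and the top-bottom difference. Inhibiting Arp2/3 with 85 µM CK-666 should lower lifetime and weaken the gradient. Expect shallower gradients if your line moves slowly. Finally, report nanoseconds unless you have calibrated your cell type, because lipid composition also affects lifetime.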